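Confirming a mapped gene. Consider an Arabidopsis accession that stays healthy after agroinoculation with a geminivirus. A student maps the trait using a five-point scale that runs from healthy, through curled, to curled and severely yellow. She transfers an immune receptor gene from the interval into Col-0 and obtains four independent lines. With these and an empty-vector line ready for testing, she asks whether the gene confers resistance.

The usual course is to reuse the mapping scale and look for donor-like health, but this lets the most stubborn symptom decide the result. One gene can lower viral DNA tenfold or more and keep leaves green while they curl almost normally for an infected plant.

She should instead record chlorosis and curling separately: 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread and 5 for severe throughout. About ten plants per line are scored blind against their mocks at 10, 14 and 28 days. Each symptom is compared with the empty-vector line by Mann–Whitney tests, adjusted for multiple comparisons, and the scores are never merged. Young-leaf qPCR supplies the fold reduction, control load divided by line load.

Reproducibly lower load and one reduced symptom in independent lines establish resistance, with any remaining symptom reported as incomplete protection. Evidence on which symptom responds is limited, so she should identify it herself and specify it before repeating. Bacteria-free inoculation then checks that the receptor is not merely obstructing Agrobacterium.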